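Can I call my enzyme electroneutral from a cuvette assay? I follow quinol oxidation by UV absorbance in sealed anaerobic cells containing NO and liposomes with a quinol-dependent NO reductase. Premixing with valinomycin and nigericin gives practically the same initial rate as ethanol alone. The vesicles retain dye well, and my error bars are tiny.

An unchanged rate can conceal two opposing effects: uncoupling speeds turnover, while valinomycin can directly inhibit this type of reductase. Tight vesicles and precise replicates cannot distinguish them. Check your own protein in detergent, where no gradient exists, comparing each ionophore and the mixture against ethanol. Include CCCP, and if it is harmless, use it alone on fresh liposomes. Calculate remaining NO from quinol consumed, then divide uncoupled by coupled rates at an identical level around 5–10 µM. Higher NO can suppress the uncoupled rate especially. Until then, withhold the claim.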